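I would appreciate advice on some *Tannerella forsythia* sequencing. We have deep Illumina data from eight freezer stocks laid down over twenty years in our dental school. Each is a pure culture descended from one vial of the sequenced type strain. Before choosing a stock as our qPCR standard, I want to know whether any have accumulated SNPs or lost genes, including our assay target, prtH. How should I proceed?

The usual first move is to map to the type strain, and here that is right. Mapping misleads when a sample may hold a close relative, as when *Candidatus* Tannerella abscondita in ancient calculus passes for *T. forsythia* lacking prtH and forsylisin. Such samples need assembly and average nucleotide identity to establish species first. Your stocks are pure descendants of the reference strain, so their identity is settled. Map the reads, call SNPs with ordinary depth and quality filters, and inspect coverage gaps for reads spanning deletion junctions.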